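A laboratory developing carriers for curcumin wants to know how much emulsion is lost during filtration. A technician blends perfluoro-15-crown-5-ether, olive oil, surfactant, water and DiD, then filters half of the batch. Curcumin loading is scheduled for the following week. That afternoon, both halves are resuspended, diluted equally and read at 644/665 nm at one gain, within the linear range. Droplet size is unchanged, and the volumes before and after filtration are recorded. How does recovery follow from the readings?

Blank-subtracted fluorescence S equals droplet concentration times brightness per droplet. A signal ratio thus gives a concentration ratio whenever brightness is shared. This can fail if only one sample's droplets contain a drug, as when curcumin dims the spectrally distant DiD. Here, curcumin has not yet been added and both samples come from one batch, so brightness cancels.

Multiplying concentration by volume V gives the amount of carrier. Hence percent recovery = 100 × (S after × V after)/(S before × V before). Use this ordinary ratio without any drug correction.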